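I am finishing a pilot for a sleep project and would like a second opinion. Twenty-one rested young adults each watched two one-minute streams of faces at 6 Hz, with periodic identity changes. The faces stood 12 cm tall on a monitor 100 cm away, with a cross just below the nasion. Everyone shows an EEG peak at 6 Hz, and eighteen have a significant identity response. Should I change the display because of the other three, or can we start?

You can start with the display as it is. Missed responses point to a display problem when faces are small, around 3°, because the identity signal then fades even while the 6 Hz peak stays clear. Your face height is 2 × arctan(12/200), or about 6.9°. Detection has already plateaued there, so enlargement is unlikely to help much. With your fixation point and two minutes of data, about one miss in seven is expected, which matches what you have.

Keep the standard scoring. Pick the oddball harmonics from the group spectrum, skip multiples of the presentation rate, and sum the segments around them over pooled occipitotemporal sites. Estimate noise from about 20 nearby bins after dropping the immediate neighbors and the two most extreme values. Subtract the noise mean from the target, divide by the noise standard deviation, and accept scores above 1.64.

Retain all three volunteers in the group amplitude summary, provided their recordings pass your usual quality checks. Describe their responses as undetected in this session. If you need to characterize them personally, record for longer and try other fixation positions before calling them weak discriminators.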